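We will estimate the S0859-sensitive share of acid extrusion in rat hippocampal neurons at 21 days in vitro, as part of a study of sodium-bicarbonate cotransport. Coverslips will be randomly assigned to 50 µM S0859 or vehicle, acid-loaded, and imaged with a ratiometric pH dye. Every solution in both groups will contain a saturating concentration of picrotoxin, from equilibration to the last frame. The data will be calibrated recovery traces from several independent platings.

The primary analysis will be a direct comparison of drug and vehicle. That comparison would be confounded if GABA-A receptors were available to influence the traces, because 50 µM S0859 blocks their responses in mature hippocampal cultures. Here picrotoxin fully blocks those receptors in both groups for the whole experiment. Further loss of GABA-A current therefore cannot produce a difference, and no agonist test or change of inhibitor is required on that account.

For each neuron, we will fit the recovery slope over a pH range common to both groups. We will average cells within each coverslip, since treatment is assigned by coverslip, and fit a model with treatment as a fixed effect and plating as a blocking factor. Exclusions for dye loss or failed calibration will be made blind to treatment.

The drug-sensitive share will be calculated as one minus the ratio of the mean drug rate to the mean vehicle rate. We will run the design unchanged and report that share, with its confidence interval, as S0859-sensitive recovery.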